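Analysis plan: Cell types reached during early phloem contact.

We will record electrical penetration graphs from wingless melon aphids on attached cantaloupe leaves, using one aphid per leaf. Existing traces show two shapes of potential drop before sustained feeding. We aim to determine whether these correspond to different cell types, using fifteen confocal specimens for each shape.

Each observation arises when freezing traps the stylets in a cell during a recorded drop. Because nitrogen aimed at an aphid tends to dislodge it and extract the stylets, we will pour onto the upper leaf surface with the insect hanging on the sheltered side. This choice reflects practical experience, and the size of its advantage is unmeasured.

We anticipate stylet retention in one third to one half of attempts. Each shape is therefore allocated at least 30 to 45 freezes, with a reserve for dissection damage. A pilot will refine these numbers.

Frozen leaves will be covered immediately with powdered dry ice, held in 95% ethanol for at least two days at −78.5 °C and one at −20 °C, and warmed slowly. All will be searched, whether or not the body remains attached.

A specimen will qualify only if its waveform continued until freezing and its tips are visible. Cells that cannot be identified will be scored as uncertain. For each shape, we will report attempts, retained stylets, uncertain specimens and counts by cell type.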